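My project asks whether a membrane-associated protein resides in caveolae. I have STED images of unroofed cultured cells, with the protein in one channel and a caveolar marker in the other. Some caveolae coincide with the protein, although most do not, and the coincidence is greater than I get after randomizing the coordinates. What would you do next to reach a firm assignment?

Caveolae often border clathrin-coated structures, closely enough that STED merges their signals. A clathrin protein can therefore touch about 20% of caveolae, just as a true subset partner can, while beating randomization and uniform membrane controls.

Image clathrin as a third color in the same specimen. Mark each caveola positive or negative for your protein, then compare those beside clathrin with those beyond roughly 100–150 nm from its edge. Vary this distance, since it is unvalidated. Above-chance signal on distant caveolae supports your assignment, whereas signal only beside clathrin leaves it open.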